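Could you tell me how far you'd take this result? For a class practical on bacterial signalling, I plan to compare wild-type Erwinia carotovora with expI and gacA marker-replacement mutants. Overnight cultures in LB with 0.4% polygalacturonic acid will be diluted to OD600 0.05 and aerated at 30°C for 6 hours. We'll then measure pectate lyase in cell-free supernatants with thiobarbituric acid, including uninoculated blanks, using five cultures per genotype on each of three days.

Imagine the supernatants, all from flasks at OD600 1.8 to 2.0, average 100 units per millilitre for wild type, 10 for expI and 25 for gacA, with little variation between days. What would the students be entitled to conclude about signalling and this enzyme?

Let's begin with where the colour comes from. Pectate lyase cuts polygalacturonate to leave unsaturated ends, and those products give a thiobarbituric acid chromogen absorbing near 550 nm. Could something else supply it? Polygalacturonase makes saturated products, which respond poorly, and our uninoculated blanks cover the medium. They don't cover unsaturated fragments formed during growth and carried into the assay. However, those are diluted into fresh substrate and are themselves products of lyase activity, so they might shift the exact percentages but are unlikely to invent the difference. A reaction stopped at time zero would measure their share.

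Next we ask whether the mutants simply made fewer cells. We would need roughly tenfold fewer for expI and fourfold fewer for gacA, whereas our flasks differ by about 11% at most. Dividing by an OD of 1.9 gives us about 53, 5 and 13 units per millilitre per OD unit. If neither gene mattered, we would expect all three strains near 100 units per millilitre, far from what we see.

Finally, a marker replacement could affect a neighbouring gene. That isn't formally excluded, but both results fit the established roles of these genes: ExpI makes the acyl-homoserine lactone quorum signal, and GacA relieves RsmA repression of exoenzymes through the rsmB RNA. An unrelated defect is a much less likely explanation.

So we can let the students conclude that both expI and gacA are needed for full extracellular pectate lyase activity under these conditions, with reductions of about 90% and 75% that cell density cannot explain. That supports positive control by quorum sensing and the Gac system. It doesn't show direct promoter regulation or put the two genes in order. Rescuing expI with its signal molecule and complementing gacA would make a good follow-up practical.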